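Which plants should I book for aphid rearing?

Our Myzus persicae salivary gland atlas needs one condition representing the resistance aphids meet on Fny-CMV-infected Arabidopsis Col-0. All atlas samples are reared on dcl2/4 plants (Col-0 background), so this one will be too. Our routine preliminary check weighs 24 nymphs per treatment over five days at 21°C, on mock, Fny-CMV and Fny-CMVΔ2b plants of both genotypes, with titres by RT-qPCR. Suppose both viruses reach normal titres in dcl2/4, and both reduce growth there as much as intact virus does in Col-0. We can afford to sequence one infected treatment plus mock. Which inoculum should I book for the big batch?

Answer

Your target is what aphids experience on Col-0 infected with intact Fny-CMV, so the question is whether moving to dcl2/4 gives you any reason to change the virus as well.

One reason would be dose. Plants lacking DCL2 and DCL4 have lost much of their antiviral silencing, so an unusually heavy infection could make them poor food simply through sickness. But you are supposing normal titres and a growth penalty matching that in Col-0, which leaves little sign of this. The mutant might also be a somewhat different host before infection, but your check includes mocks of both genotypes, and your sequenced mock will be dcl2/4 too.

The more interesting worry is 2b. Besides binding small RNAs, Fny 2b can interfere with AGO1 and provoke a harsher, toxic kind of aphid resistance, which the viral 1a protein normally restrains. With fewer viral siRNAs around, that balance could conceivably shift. Would your check notice? Underfed and poisoned nymphs can be equally small, so matching weights and titres cannot exclude it. Logic takes you no further, but experimental results indicate that the switch does occur. Intact virus deters feeding on Col-0 yet appears toxic on dcl2/4, while Δ2b on dcl2/4 gives deterrence. That evidence is narrow, and no toxin has been identified.

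Book Δ2b plus mock provisionally. Before the big inoculation, record phloem feeding and test whether the weighed nymphs recover on healthy plants, each against matching mocks. Go ahead once that treatment shows the reduced ingestion and subsequent recovery seen with infected Col-0.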